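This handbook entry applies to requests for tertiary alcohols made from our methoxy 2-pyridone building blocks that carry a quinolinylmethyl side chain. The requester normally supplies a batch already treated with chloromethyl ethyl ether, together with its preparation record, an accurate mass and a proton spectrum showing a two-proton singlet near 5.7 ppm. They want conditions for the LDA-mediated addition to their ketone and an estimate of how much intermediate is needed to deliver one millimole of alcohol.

1. Establish where the protecting group sits before estimating anything. The supplied mass and singlet fit both the O-ether and the N-protected pyridone, and the latter may give no alcohol at all. Record a carbon spectrum: the acetal methylene lies near 91 ppm on oxygen and is expected at 71–78 ppm on nitrogen. HMBC cross-peaks to both carbons beside nitrogen confirm N-attachment.

2. Read the preparation record. Presume that a single product from silver carbonate is N-protected until shown otherwise. The familiar preference for oxygen can reverse with this reagent, and less polar solvents also tend to favour nitrogen.

3. Replace N-protected material before adjusting any lithiation conditions. Dissolve a trial portion of the parent pyridone in dry DMF at about 0.3 M. Add diisopropylethylamine (2 equivalents), then chloromethyl ethyl ether (3 equivalents), working in a hood because it is a volatile carcinogen. Stir for about 3 hours at room temperature. These conditions can favour oxygen roughly fourfold.

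4. Dilute with water, extract with ethyl acetate and take a crude NMR spectrum, since purification hides the true ratio. Separate on silica, beginning with 9:1 hexanes/ethyl acetate, and repeat step 1.

5. If selectivity is low, change solvent polarity first. Alternatively, protect at the earlier aldehyde stage, because the O-ether survives reduction, bromide formation and Suzuki coupling.

6. Treat the verified O-ether with LDA (1.2 equivalents) in THF at −78 °C for 90 minutes, then with the ketone for 5 hours. Judge success by product analysis. Both isomers can turn wine-purple, so colour does not predict addition.

7. Provisionally budget two millimoles of O-ether per millimole of alcohol, allowing for the loss of nearly half. This guidance rests on few substrates, and other rings, such as 2-quinolones, may differ in both selectivity and reactivity. Run both reactions on a small scale before promising a quantity.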